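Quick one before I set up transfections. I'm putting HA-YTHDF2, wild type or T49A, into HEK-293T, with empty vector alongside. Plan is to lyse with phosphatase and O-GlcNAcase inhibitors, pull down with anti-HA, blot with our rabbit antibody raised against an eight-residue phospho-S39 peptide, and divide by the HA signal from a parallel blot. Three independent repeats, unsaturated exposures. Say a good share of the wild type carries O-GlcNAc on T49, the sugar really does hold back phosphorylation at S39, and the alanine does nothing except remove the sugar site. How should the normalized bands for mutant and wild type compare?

The size of the difference depends on how much wild type carries the sugar and how strongly it inhibits phosphorylation. As a rough example, if half is glycosylated and those molecules are phosphorylated at a fifth of the usual level, wild type gives 0.5 + (0.5 × 0.2) = 0.6 against 1 for T49A, a ratio of about 1.7. Even complete inhibition at that occupancy gives only twofold.

The antibody might also recognize unphosphorylated YTHDF2 or other phosphosites. That would add similar background to both lanes, shrinking the ratio without reversing it. Background equal to the entire specific wild-type signal would reduce 1.7 to about 1.3, so hiding the effect would take a badly nonselective antibody, which nothing here suggests. A phosphatase-treated aliquot would reveal any phosphate-independent binding. Direct interference with antibody binding is also unlikely, since T49 is ten residues from S39, outside any eight-residue peptide containing that serine.

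Saturation could hide the difference if S39 became almost fully phosphorylated even on glycosylated molecules. That is unlikely with an abundant, overexpressed substrate and phosphatases active in the cells, and the inhibitors should preserve both modifications after lysis.

T49A should give the stronger phospho-S39 band after normalization to HA, roughly 1.5 to 2 times wild type if occupancy is near half and inhibition is strong. Wild type should remain visible, and the empty-vector lane should be blank at that position.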